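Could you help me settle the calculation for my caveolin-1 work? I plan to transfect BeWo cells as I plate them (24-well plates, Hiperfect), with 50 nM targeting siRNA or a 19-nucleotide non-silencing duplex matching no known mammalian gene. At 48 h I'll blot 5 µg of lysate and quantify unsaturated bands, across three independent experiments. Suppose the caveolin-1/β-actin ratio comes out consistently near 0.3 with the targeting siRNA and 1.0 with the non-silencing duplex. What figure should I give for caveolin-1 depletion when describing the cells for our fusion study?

The calculation compares the normalised signal in targeted cells with that in control cells. The fraction remaining is 0.3/1.0, so depletion is (1 − 0.3/1.0) × 100, or 70%.

This could mislead if the control duplex itself changed caveolin-1 or β-actin. Transfection can stress cells, but both groups receive the same reagent and RNA concentration. A 19-nucleotide duplex is too short to activate the classical long double-stranded RNA response efficiently, and although partial sequence matches can have off-target effects, nothing suggests one here. Even a 20% shift in the control ratio would move the estimate only to roughly 64 to 76%.

Nonlinear detection is the other consideration, especially for abundant β-actin. A load of only 5 µg, unsaturated bands and consistent ratios make a substantial distortion unlikely.

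The appropriate figure is therefore about 70%. Suitable wording is: “Caveolin-1 protein, normalised to β-actin, was reduced by approximately 70% relative to cells transfected with non-silencing siRNA at 48 h after transfection (three independent experiments).” Calculate the percentage within each experiment against its own control, then give the mean and standard deviation. The figure describes the culture average at 48 h, rather than the depletion in every cell or at later stages of fusion.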